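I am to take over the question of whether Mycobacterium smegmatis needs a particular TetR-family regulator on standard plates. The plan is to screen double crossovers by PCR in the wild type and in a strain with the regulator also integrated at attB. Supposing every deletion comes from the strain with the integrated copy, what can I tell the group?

I couldn't say "essential" yet, because a pdtaS deletion made that way in this species lives without its spare. I need to try evicting mine. I'll give the confirmed deletion strain equal amounts of a differently marked attB vector, either empty or carrying the regulator as a control. I'll select just the new marker, wait for stragglers, check that the old marker is gone, and verify nulls by PCR and Southern blot. If only the control swaps in, I'll report support for essentiality. If verified swaps per microgram are similar, I'll tell the group it's dispensable on these plates.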